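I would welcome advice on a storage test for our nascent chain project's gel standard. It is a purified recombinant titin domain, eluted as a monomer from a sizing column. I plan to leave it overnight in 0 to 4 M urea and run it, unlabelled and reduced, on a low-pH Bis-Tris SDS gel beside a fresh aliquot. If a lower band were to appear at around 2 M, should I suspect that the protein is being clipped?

Yes, suspect proteolysis. Intermediate urea does make peptidyl-tRNA from stalled ribosome complexes run lower on such gels, but that requires a tRNA attached to the chain. Your standard is a purified free protein, so its full-length band should stay level throughout, and RNase A has nothing to resolve. Run the test as planned and compare each lane with the fresh aliquot. If a new lower band appears, repeat that condition with protease inhibitors, and store the standard under conditions that keep it full length.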